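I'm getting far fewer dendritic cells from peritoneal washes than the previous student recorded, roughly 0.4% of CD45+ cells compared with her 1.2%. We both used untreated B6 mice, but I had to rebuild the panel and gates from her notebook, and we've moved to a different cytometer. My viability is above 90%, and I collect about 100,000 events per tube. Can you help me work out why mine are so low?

My best bet is that you and she are calling different cells DCs. In the peritoneum, CD11c+ MHCII+ cells include both conventional DCs and some small peritoneal macrophages, which are F4/80-low and CD115+. If she counted them all and you exclude CD115+ or F4/80-low cells, that could explain a threefold gap. Both counts could be off, because the CD115+ CD11c+ subset contains macrophages and probable DCs. Check your dump channel too, since excluding CD11b removes cDC2s. The quickest test is to get her original FCS files and apply the same gating logic to both datasets, adjusting the boundaries for each instrument. If her number falls to yours, the difference is in the definition.

Next I'd suspect weaker CD11c resolution with the new panel and cytometer. Plot CD11c against MHCII after excluding B cells, and see whether your gate cuts through a smear. If so, titrate the antibody, move it to a bright dye such as PE or APC, and set the boundary with an FMO. Confirm that your MHCII clone recognises I-Ab, as M5/114 does, and backgate to check that scatter and singlet gates aren't clipping DCs.

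The third possibility is the denominator. B cell and large macrophage numbers vary with age, sex and housing, and losing sticky macrophages would have inflated her DC percentage. Compare those populations between datasets, and calculate DCs per mouse if she recorded total counts. Match her mice and harvest method, keeping cells cold in polypropylene tubes.

Your viability is fine, and so is the event count. If most events are CD45+, you have up to 400 DCs, giving roughly 5% counting error.

If her files are gone, split washes from three or four mice between her exact panel and yours, with Fc block and a spleen sample as a positive control. Include CD115 and CD26 to help distinguish macrophages from DCs. If many F4/80-low MHCII+ cells are CD115+ CD11c+, fix, permeabilise and stain for RELMα, with an FMO. In untreated mice, count the RELMα+ cells in that subset as macrophages and add the negatives to your CD115-negative DCs, although that fraction may not be pure. If your DCs then resolve cleanly and are consistent between mice, use your own baseline.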